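Someone designing an RNA editor would reasonably place its guide beside the methyl mark to be removed, since other editors allow this. With one editor carrying only an enzyme's catalytic domain, neighbouring guides can fail while overlapping ones work. Its reach is possibly short because the domain binds RNA weakly.

A microbiologist, used to broth, likewise expects few cells where soft agar looks clear. Around swimming *Bradyrhizobium* colonies, counts can be a hundred times that expectation, possibly in part because hazy agar conceals cells. Both workers decide where to look using experience from a different system.

**Exercise.**

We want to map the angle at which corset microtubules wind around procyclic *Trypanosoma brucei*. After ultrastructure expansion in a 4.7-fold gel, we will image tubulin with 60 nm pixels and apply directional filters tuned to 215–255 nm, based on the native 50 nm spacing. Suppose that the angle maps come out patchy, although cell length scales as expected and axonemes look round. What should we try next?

**Solution.** The filters have been aimed using a value from outside the structure of interest. When such a value doesn't transfer, the search lands in the wrong place, and the failure looks like a poor sample. The gel factor is our inherited guide rule or broth standard, though no physical mechanism is shared. Here it aims too low, and we might wrongly declare the corset disordered.

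These microtubules typically lie 270–330 nm apart after expansion. That is about sixfold, despite the roughly 4.7-fold shown by the gel, cell length and axonemes, probably because structures of different composition expand differently.

Before preparing new gels, reopen the existing images. Fourier-transform about ten flat corset patches and inspect periods from 190 to 470 nm. Verify that the dominant band alone recreates the stripes. Then retune the filters to the measured mean, probably near 300 nm, allowing roughly 240–380 nm.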